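Heterophile blocking tubes, which are meant to remove antibody interference from an immunoassay, can themselves create falsely high results. This happens with Scantibodies tubes on the Beckman DxI 800 luteinizing hormone (LH) assay. Most sera change little, but roughly a quarter at least double, and a few rise about tenfold to fortyfold. The same treated sera barely change on the Roche Cobas e601. If you take the blocked value as the corrected one, you can turn a low result into a badly wrong high one. Be alert whenever you pretreat samples with a blocker and a result goes up.

A possible explanation is that the blocker's mouse antibodies interact with the goat anti-mouse complexes on the assay's particles and generate signal. Alternatively, something in particular sera may combine with the blocker, regardless of that coating.

A workable way to expose the false rises is to measure untreated and treated aliquots on both your own platform and a second one of different design. Never report a blocked value as corrected if it has risen well above the second platform's readings. Compare samples individually, because an overall test can show no significant difference between platforms while single results disagree enormously. Allow for the ordinary offset between methods, which does not itself show interference.

Blocking does not always push results upward. A reading that starts well above the second platform's can fall into agreement, which is consistent with successful blocking, but it can also rise further. If untreated results remain discordant, ask the manufacturer to investigate, including with blockers for interference with the alkaline phosphatase label if your assay uses it.

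The effect is known in sera from girls and boys whose LH readings conflict with clinical findings. It may extend to adults, unselected sera, other hormones, related instruments or other blockers, so do not assume these are safe. If your assay insert lists anti-mouse components, a second platform is the first thing to try before relying on a mouse-derived blocker.

To check your own assay, take about 12 to 15 leftover low-concentration sera, including clinically unsuspicious ones, and measure each after one hour in a blocking tube and one hour in a plain tube. Several sera are needed because a single control can easily miss so uneven an effect. If any repeatably doubles only with the blocker, stop treating blocked values as corrected and use a second platform.

Even if that check is clean, withhold any result that rises after blocking until a platform of different design confirms it.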